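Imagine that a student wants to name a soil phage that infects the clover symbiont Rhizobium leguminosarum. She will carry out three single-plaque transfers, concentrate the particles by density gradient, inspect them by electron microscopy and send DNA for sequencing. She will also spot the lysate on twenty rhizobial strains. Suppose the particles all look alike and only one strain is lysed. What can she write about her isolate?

A repeatedly plaque-purified, banded stock with uniform particles can still hold two dissimilar genomes. This is known from one cyanophage stock; its cause, frequency and relevance to rhizobia are unknown, so she must check.

Question 1. Does lysis of only one strain show that she has one phage?

No. A mixture can reportedly be just as host-specific, and lysis does not identify the member responsible.

Question 2. How should she find out?

She should sequence nuclease-treated, purified particles from the assayed stock, assemble all clean reads de novo and inspect every viral contig. She counts complete genomes, each with terminase and structural genes, then maps the reads back. Unmapped reads may reveal a scarce member, and consistently mixed bases may reveal merged relatives.

Question 3. What follows from the count?

Several genomes call for genome-specific PCR on single-plaque lysates and uninfected Rhizobium, where a positive host suggests a prophage or contamination. If they stay together, she reports co-occurring genomes and the stock's host range. If one genome explains the viral reads without consistently mixed bases, she names one phage, within her detection limit.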